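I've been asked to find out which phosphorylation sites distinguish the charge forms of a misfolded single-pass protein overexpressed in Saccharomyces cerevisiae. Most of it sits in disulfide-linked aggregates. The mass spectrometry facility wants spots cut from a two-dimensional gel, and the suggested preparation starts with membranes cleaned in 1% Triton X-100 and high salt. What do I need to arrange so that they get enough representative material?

A spot's spectra come from protein that dissolved, entered the strip and focused. My site map therefore depends first on extraction. Triton washing enlarges these aggregates and stops them dissolving in focusing buffer, so I would be throwing away the population I'm meant to describe. Left unwashed, they dissolve almost fully. Extra yeast protein is a cost I can accept. I'll drop the washes, suspend the membranes directly in 7 M urea, 2 M thiourea, 2% CHAPS and the indispensable 75 mM DTT, and run the preparative gel from that clarified extract.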